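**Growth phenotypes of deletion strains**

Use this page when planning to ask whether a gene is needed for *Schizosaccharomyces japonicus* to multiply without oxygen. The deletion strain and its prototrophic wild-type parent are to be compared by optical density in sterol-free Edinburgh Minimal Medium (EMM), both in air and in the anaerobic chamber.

These curves arise from genotype and medium together. Even wild-type anaerobic growth in EMM differs between laboratories, for reasons not understood.

1. Pilot the parent at your assay temperature after anaerobic preculture in EMM, because initial divisions prove little. Viable *S. pombe* must stop growing.
2. Test yeast extract with supplements (YES) likewise, and adopt it if only anaerobic EMM fails, since the comparison needs a growing parent.
3. Assess each mutant separately, because these media recommendations cover wild type. Cells lacking Shc1 fail anaerobically even on YES. Assign a defect only where the parent keeps growing.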